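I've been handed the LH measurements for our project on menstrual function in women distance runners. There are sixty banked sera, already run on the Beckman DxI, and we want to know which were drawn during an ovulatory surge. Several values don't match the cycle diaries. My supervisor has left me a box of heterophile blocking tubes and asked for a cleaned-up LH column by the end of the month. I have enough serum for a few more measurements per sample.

I should check the doubtful sera, untreated, on a Roche Cobas before using those tubes. On Beckman, blocking leaves most LH values nearly unchanged but can multiply some by two to forty, which would look just like a surge. Adult evidence is thin, so if I try the tubes, I'll run treated and untreated aliquots on both analyzers, with several clean controls, and inspect every treated/untreated ratio. Any jump appearing only on the DxI gets recorded as a probable tube artifact and stays out of my LH column.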